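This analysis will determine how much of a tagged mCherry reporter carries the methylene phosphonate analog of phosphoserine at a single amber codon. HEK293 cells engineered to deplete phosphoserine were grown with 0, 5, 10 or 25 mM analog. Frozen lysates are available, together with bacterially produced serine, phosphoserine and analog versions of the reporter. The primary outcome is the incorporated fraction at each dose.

We will separate lysates and standards on an 8% Phos-tag gel, initially at 25 mA for 100–120 minutes. The final duration will be the shortest that yields a tight, clearly separated analog band. Overlap of serine and phosphoserine will be acceptable.

We set this rule because the analog can run well above both forms, despite the weaker binding its pKa implies. Running until phosphoserine resolves could disperse the analog signal and bias our estimates downward. Smearing will therefore prompt a shorter repeat. As this behavior is not established for every protein, our standards will decide band assignments.

After transferring the complete resolving gel, we will identify the upper band by its match to the analog standard and its absence at 0 mM. Incorporation will equal upper intensity divided by upper plus lower intensity. Roughly half the reporter may remain in the lower band even at the top dose.

Validation will require a single merged band on ordinary SDS-PAGE and residue confirmation by tandem mass spectrometry, allowing for analog, phosphoserine, serine and glutamine.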